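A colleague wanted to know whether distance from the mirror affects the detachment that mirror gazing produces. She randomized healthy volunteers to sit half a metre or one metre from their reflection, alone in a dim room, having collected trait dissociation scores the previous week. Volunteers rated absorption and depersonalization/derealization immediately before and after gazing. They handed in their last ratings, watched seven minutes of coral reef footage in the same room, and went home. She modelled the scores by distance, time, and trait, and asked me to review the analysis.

Her analysis can go ahead as it stands. Nature footage causes trouble when it serves as the supposedly neutral comparison for an induction. Watching it passively and alone in low light can raise absorption, and it can also raise depersonalization/derealization in people with average or high trait dissociation. The control group then moves in the same direction as the induced group, which makes the induction look weaker. In that design, I would ask for controls to read a factual article instead.

Here, the reef appeared only after the last ratings had been handed in. It was not a comparison condition, and it could not have influenced any score. Her question concerns two mirror distances, and her randomized groups differ in exactly that respect.

She should keep her distance × time × trait model, with a random intercept for each volunteer, and fit it separately to the two ratings. The distance × time term, with trait scores centred, answers her question for a typical volunteer. She can report it with its confidence interval in the usual way.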